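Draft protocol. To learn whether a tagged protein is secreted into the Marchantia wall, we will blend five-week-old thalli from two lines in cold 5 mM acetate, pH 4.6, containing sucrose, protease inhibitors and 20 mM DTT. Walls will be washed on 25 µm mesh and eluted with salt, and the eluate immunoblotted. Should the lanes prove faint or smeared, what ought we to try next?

Comments. The draft relies on one protective additive, at a pH far from where it works best. Homogenizing mixes enzymes with compounds normally kept apart from them, and poorly protected proteins can be chemically altered long before anyone tries to detect them.

Here the additive is DTT, of which only about 1 part in 40,000 is reactive at pH 4.6. Mature Marchantia extracts can go almost black in its presence, probably because abundant oxidases act on phenolics held in the walls. The products attach to proteins and hinder extraction, so a poor blot could be misread as a failure of secretion. Gel filtration won't remove the colour. The fallback should therefore be a new preparation containing TCEP, a reductant that remains active in acid, and I would use it on the first attempt too.

1. Harvest fresh thalli, and prepare the acetate with 0.4 M sucrose and 1% polyvinylpolypyrrolidone.
2. Just before blending, add 10 mM TCEP, 20 mM DTT and the inhibitors.
3. Restore the pH to 4.6, since TCEP hydrochloride lowers it.
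4. Look for a light brown eluate and distinct stained bands before interpreting the blot.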